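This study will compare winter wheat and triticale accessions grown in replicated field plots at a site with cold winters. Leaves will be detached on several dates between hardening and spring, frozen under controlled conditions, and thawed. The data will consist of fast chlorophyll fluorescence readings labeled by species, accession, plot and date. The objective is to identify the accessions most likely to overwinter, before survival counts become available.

The primary analysis will use undamaged leaves from the last collection that follows weeks of frost and precedes spring growth. Dates will not be pooled, because freshly hardened leaves predict survival weakly and could dilute the ranking.

With F300 read at 300 µs and FJ at 2 ms, we will compute φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Accessions will be ranked, highest first, on TRo/CS = φPo × Fo, ETo/CS = φPo(1 − VJ)Fo, RC/CSo = φPo(VJ/Mo)Fo and RC/CSm = φPo(VJ/Mo)Fm.

A run will be accepted only if all four indicators correlate negatively with dissipation, Fo − TRo/CS, across accession means within each species and date. Positive or mixed signs will prompt a later collection. Accepted runs lacking positive correlations with ETo/RC = (Mo/VJ)(1 − VJ) will be retained but flagged for possible field injury.

Since these criteria have not been validated prospectively, important selections will also undergo whole-plant regrowth testing.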